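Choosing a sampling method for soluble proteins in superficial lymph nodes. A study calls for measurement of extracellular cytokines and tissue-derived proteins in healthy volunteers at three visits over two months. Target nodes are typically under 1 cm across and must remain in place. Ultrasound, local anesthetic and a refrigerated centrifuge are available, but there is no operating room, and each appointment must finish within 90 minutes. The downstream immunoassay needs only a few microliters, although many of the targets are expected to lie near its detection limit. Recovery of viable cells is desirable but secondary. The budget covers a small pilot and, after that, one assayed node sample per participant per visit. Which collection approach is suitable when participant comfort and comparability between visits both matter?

Use ultrasound-guided fine needle sampling with a small-volume washout. It is well tolerated, repeatable, takes about 30 minutes, and also yields viable cells.

Under local anesthetic, make two passes without suction using fresh 23G needles, flushing each into its own 100 to 200 µL of cold PBS. Spin promptly at 400 g for 5 minutes, pool only the cells, then clarify the supernatants and freeze at -80°C. Assay the second pass's first flush by default, even if blood-tinged, since it can give richer, more consistent protein profiles than the first pass. Keep the node, operator, pass count and volume constant, recording cell yield and blood contamination and collecting paired plasma.

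That advantage is uncertain, particularly with suction or finer 25G or 27G needles. Use the pilot to compare both passes, with and without suction, for detectability and consistency, then fix one protocol. Check blood carryover against a needle of finger-prick blood flushed identically. If targets remain undetectable, reduce the volume or change assay. Core biopsy is preferable only when architecture matters, as it damages small nodes.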